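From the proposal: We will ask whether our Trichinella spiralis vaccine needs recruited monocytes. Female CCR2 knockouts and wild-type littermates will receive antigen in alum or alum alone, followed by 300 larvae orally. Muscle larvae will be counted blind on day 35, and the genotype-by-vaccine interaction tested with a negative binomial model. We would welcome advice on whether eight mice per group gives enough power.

Review: The power calculation assumes that animals lacking part of their injury response will live through five weeks of a tissue-damaging infection. A host can need the same cells for enduring damage whether or not it needs them for killing the invader. If so, the group with neither those cells nor immunity may drop out before measurement, and extra replicates won't rescue it.

Here that would be the alum-only knockouts. Without them there is no interaction to test, and a few survivors might be the most lightly infected, understating the vaccine's benefit in knockouts.

With another gut worm, Heligmosomoides polygyrus, unvaccinated CCR2 knockouts can die with intestinal bleeding 7–9 days after a routine 200 larvae, while vaccinated ones survive and clear the infection. The mechanism is unsettled, and Trichinella injures the gut differently, so this is only a suspicion for your system.

Before fixing numbers, please challenge a few unvaccinated knockouts under agreed humane endpoints, following weight, pallor, posture and faecal blood throughout. If they decline, schedule matched groups for intestinal sampling before that point. Then power the day 35 analysis on vaccinated knockouts versus vaccinated wild types, with alum-only wild types confirming the challenge. Report survival beside the counts, and test the interaction only if all four groups remain largely intact.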